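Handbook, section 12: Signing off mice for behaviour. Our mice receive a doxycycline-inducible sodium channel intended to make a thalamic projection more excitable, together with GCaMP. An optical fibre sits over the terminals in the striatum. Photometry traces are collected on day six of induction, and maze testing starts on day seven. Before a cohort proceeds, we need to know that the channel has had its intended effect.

Terminal fluorescence comes from calcium entry, which can recover over days of channel expression while spiking stays nearly absent. The evidence is from one fly cell class, so check your neurons.

1. Patch somata in spare mice on day seven, because effects change with time.
2. Count fast spikes during increasing one-second current steps, since slow plateaus may also admit calcium.
3. Compare with doxycycline-fed, channel-free controls. Sign off only if equal current gives more spikes.
4. If patching is impossible, image cell bodies, including non-responders, because they reveal suppression more reliably.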